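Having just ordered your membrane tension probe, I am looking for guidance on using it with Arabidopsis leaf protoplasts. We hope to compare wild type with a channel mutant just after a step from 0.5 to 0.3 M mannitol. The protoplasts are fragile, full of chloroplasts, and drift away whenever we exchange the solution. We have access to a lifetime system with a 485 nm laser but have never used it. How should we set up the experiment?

Immobilise the protoplasts and dilute instead of exchanging solution. Settle them in 300 µl of 0.5 M mannitol buffer on poly-L-lysine-coated glass, with 1 µM Flipper-TR for 15 minutes. Record a baseline, then gently add 200 µl of identical buffer containing probe but no mannitol, giving 0.3 M. If they still drift, use a thin low-melting agarose overlay.

Ask the facility to help set 485 nm excitation at 20 MHz and detection at 575 to 625 nm, checking unstained cells for chlorophyll bleed-through. Image every 15 to 30 seconds for five minutes at low power.

Select membrane away from chloroplasts, fit two exponentials and compare each cell's change in the longer lifetime across three or more preparations per genotype. Include a 0.5 M mock addition, and count bursts, since unequal survival biases comparisons.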